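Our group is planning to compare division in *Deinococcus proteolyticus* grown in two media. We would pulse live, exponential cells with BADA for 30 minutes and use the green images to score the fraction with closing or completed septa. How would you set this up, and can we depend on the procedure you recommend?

Add Nile Red to show the membranes. In live, exponentially growing *D. radiodurans*, such a pulse marks the outer wall yet can miss septa, which Nile Red reveals. The same behavior in your cells would make the septating fraction look too low.

Is this sure to work? No. Neither the problem nor the recipe is established for your species, so treat it as the first thing to try.

Give half of each culture 31 µM BADA for 15 minutes at 30 °C with shaking, then add 15 µM Nile Red for a further 15. Give the other half Nile Red only. Rinse in medium and image at once, choosing settings at which the single-dye cells have no green septa. In unselected double-stained cells, mark closing and completed septa from green alone, then compare with the noisier red channel by itself.

If red gives clear septa and green shows every one in both media, BADA suffices for locating them. Until you have seen that, use both dyes and score from red.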